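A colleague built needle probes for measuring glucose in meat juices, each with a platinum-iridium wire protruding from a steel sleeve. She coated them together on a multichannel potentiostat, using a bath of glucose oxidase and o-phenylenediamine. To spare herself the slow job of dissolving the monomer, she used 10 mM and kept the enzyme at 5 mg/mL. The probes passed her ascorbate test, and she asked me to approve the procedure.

Make a set at 300 mM monomer and compare glucose responses before approving anything. Her test shows that the films sealed, which happens even when they capture very little active enzyme. Dilution this large can cost well over ninety percent of the sensitivity, despite the higher enzyme-to-monomer ratio. With concentrated monomer, she can probably drop to 1 mg/mL enzyme too. Because reports conflict and geometry may matter, she should test several needles per recipe and keep whichever gives the least ascorbate current relative to glucose current at 1 mM each.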